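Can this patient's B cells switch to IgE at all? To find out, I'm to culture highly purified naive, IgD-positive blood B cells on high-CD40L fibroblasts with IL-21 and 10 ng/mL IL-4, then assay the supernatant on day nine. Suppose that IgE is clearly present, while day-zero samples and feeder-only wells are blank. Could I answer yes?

The protocol stacks two strong stimuli, and such combinations can do worse than their ingredients promise. Indeed, IL-4 can cut B-cell survival in this system, particularly on high-CD40L feeders, which also delay IgE secretion. That may well happen in my wells.

To mislead me, though, it needs a conclusion that depends on how much I recover, or on finding nothing. Mine would depend only on IgE appearing. Losing cells can't make unswitched survivors secrete IgE without switching, and the blanks exclude carry-over and feeder background.

So the answer would be yes. Given that result, I'll report that the cells can switch to IgE and secrete it in culture, but I'll also keep wells until day 14, since even normal cells may show no IgE by day nine on these feeders.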